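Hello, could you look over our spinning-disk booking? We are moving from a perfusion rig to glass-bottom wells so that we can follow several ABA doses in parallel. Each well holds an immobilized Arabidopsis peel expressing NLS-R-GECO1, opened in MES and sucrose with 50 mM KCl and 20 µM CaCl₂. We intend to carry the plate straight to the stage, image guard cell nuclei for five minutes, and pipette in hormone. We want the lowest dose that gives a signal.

As little as 20 µM CaCl₂ can trigger calcium fluctuations in these nuclei, and 50 mM KCl does not prevent them. In your wells, that could make an ineffective dose look active.

Open the stomata as planned. Just before imaging, exchange each well thoroughly into the same medium with CaCl₂ omitted, since static wells retain carryover. Take your baseline there and prepare every dose in that medium.

This is not widely tested, so first follow vehicle wells with and without calcium for the whole session, and verify that washed peels respond to 20 µM ABA.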